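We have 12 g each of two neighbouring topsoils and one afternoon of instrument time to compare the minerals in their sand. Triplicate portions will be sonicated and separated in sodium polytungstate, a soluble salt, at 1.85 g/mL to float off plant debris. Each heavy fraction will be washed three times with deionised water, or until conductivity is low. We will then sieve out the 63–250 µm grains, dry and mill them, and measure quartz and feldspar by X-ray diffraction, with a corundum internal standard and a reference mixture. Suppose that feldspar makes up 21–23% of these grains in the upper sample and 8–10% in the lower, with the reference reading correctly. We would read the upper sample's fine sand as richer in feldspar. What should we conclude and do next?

The reported percentage depends on grains sinking in the dense liquid, surviving washing, being retained between the sieves and diffracting in proportion to their mass. A false difference would require one of these steps to treat the two soils very differently.

Density separation is an unlikely cause. Quartz and feldspars lie at roughly 2.55 to 2.75 g/mL, far above 1.85, so both sink. A few grains might float with plant debris, but sonication releases most of them, and there is no reason for that loss to remove over half the feldspar from one soil.

Residual polytungstate could add mass and absorb X-rays. However, it is soluble, the fractions are washed, and sand retains little liquid. Any fine precipitate formed with soil calcium should largely pass the 63 µm sieve. Absorption by a remaining trace would affect corundum and feldspar much alike, which the internal standard corrects.

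Sonication could break weathered feldspar and send it through the sieve. At ordinary dispersion energies, though, it mainly separates aggregates, and both soils receive the same treatment. The claim also concerns the dispersed 63–250 µm grains, which are exactly what is measured, so different sand or organic contents in the whole soils do not distort it.

Feldspar cleavage can produce preferred orientation, and natural feldspars may differ from those in the reference. These effects could shift the estimates by a few percentage points. With milled powders, a correct reference and triplicate ranges only two points wide, they are very unlikely to create a gap of about thirteen points. The triplicates represent these two samples and not the surrounding ground, but the proposed reading goes no further than the samples and asserts no cause.

None of these routes plausibly accounts for the result. It can be concluded with high confidence that the upper sample's fine sand is richer in feldspar, at about 22% against 9%. The next step is to report that comparison with its size fraction and replicate ranges, and no further treatment or instrument time is needed.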